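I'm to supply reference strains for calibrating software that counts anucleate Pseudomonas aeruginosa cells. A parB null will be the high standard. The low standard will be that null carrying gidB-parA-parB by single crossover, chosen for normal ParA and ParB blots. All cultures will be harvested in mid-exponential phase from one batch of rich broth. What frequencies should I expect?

Growth conditions shift these counts, but medium and phase are matched.

What bothers me is that a standard for behaviour is being picked by its markers. Markers can be right while a later requirement fails. Stem-cell-derived valve cells can stain perfectly and then lose their identity within days.

My blot could be equally optimistic. If I assume the low standard is near zero, I may tune the software to dismiss real anucleate cells.

I expect about 2% in the null, but can't assign the integrant a number. Normal-looking ParA and ParB don't predict rescue here: on limited, unexplained evidence, both segregation and motility can stay defective. I'll restore the native locus instead, using sacB to select the second crossover, then PCR and sequencing to verify it. That strain should fall below roughly 0.02%. I'll count at least 5,000 cells by eye, beside wild type, before adopting it.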